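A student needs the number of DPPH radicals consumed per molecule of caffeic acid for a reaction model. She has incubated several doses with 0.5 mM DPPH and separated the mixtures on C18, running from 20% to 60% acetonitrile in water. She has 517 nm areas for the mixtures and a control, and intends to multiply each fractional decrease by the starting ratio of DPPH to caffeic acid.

A DPPH peak records only the radical that survives the separation, and water-rich gradients convert some to DPPH-H. Sometimes nothing survives from 1 mM.

Suppose the run removes a fixed concentration L from an initial C, while antioxidant at concentration a consumes na. With response factor k, the control area is k(C − L) and the sample area is k(C − na − L).

The fractional decrease is na/(C − L). Multiplying by C/a therefore returns nC/(C − L) instead of n. If L were 0.25 mM, her answer would double.

She therefore needs C to be much larger than L. Because lost radical appears as DPPH-H, the ratio of the two reveals when losses stop dominating. She should inject DPPH alone across 0.5–3 mM with her own gradient and volume, plot radical area (517 nm) divided by DPPH-H area (330 nm), and repeat the reactions on the plateau, having excluded detector saturation. Starting at 2.5 mM is reasonable, but only her plot can confirm it.

Roughly 10% inflation can remain, so she should convert areas to concentrations within the calibrated range and use n = (control concentration − sample concentration)/a.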